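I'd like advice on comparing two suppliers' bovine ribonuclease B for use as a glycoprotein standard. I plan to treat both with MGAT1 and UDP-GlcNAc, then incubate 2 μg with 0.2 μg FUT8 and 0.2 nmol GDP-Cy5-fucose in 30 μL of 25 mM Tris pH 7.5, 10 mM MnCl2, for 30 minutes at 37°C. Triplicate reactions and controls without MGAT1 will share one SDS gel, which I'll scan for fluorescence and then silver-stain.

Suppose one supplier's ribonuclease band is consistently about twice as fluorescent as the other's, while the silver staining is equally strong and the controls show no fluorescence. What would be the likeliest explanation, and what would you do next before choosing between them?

A ribonuclease B molecule enters the reaction with one N-glycan, carrying five to nine mannoses. If it bears Man5, MGAT1 adds the GlcNAc that makes it a good FUT8 substrate. Larger forms are mostly passed over, and nothing present trims them. The robust protein and its glycan survive the incubations and transfers, and the attached fucose survives SDS. Silver then detects all the molecules, while fluorescence reports essentially those that began as Man5.

Bulky Cy5 could conceivably redirect FUT8, but stray labelling would have to supply half the brighter band and favour one supplier. The dark controls show that labelling requires MGAT1, and there is only one glycosylation site. The dye may slow transfer, but should do so equally for both.

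An inhibitor in one formulation could matter if reactions are incomplete, although it would have to halve labelling after dilution, which is less likely than glycoform variation. Donor supply is adequate, at 0.2 nmol against roughly 0.13 nmol of protein, only part of which is eligible.

The likeliest explanation is that the brighter preparation contains about twice as much Man5 per microgram, with the other containing more Man6 to Man9 or more unglycosylated ribonuclease A. The next step is to inspect the silver stain for the slightly faster ribonuclease A band and obtain intact mass spectra, where glycoforms lie 162 Da apart. If confirmed, the brighter product suits this labelling assay better, while a general standard should be chosen for glycan occupancy and a documented glycoform distribution.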